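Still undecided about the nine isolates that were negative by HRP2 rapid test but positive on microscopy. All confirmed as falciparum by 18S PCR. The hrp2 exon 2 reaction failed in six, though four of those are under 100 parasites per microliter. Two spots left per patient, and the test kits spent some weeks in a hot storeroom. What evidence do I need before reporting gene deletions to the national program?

You need repeatable failure of hrp2 PCR in samples that amplify other single-copy parasite genes, ideally backed by absent HRP2 antigen. For now, you have two reasonable candidates and four indeterminate samples. Multicopy 18S can amplify from too little DNA for hrp2, and under 100 parasites per microliter a rapid test can be negative anyway.

I'd use one spot per patient for the following and reserve the other for a reference laboratory.

- Show that the DNA is adequate by amplifying two single-copy genes, such as msp1 and msp2, with sensitivity comparable to your hrp2 assay. If these fail, the sample is indeterminate.

- Repeat hrp2 exon 2 in duplicate on a fresh extract, and add the exon 1 to 2 region and hrp3, since HRP3 can cross-react on the test. A validated multiplex qPCR with a single-copy parasite reference is a good alternative when DNA is scarce.

- Include 3D7 (both genes present), Dd2 (hrp2 deleted), HB3 (hrp3 deleted) and blanks. Dilute 3D7 to your samples' densities to show that the assay works there.

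- Save a punch for HRP2 ELISA or bead assay, with pLDH or aldolase alongside. Absent HRP2 with the other antigen present supports deletion, while abundant HRP2 points to test failure.

- Check the stored kits against properly kept ones, ideally from the same lot, using a known positive at about 200 parasites per microliter, and get a second slide reading.

The three that amplified exon 2 are more likely explained by low antigen, heat damage or reading error, or by prozone if densities were very high. Heat can't explain the failed PCRs, so both problems could be present.

Tell the program now about the suspected deletions and the storage problem, and ask about reference confirmation. Give the number screened and keep confirmed and indeterminate results separate. WHO's threshold for changing tests is 5% of symptomatic falciparum cases missed because of deletions, which takes a representative survey to establish.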